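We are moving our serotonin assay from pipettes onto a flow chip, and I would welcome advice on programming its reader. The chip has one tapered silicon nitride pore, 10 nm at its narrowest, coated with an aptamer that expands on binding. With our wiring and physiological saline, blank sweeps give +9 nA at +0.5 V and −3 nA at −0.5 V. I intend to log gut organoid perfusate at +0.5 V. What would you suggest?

Set the reader to −0.5 V, which is the low-current side with your wiring. Expansion spreads out the DNA's charge, easing rectification, and probably makes the layer more permeable too. Both changes lift the weaker current. On the stronger side they pull in opposite directions, so your proposed setting could miss serotonin altogether.

Run standards, calibrate |I|/|I_buffer| − 1, and look for increasing values. Contraction would give decreasing ones. This balance is not well established for chips, so collect complete sweeps at each concentration and compare the two sides before fixing the setting.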